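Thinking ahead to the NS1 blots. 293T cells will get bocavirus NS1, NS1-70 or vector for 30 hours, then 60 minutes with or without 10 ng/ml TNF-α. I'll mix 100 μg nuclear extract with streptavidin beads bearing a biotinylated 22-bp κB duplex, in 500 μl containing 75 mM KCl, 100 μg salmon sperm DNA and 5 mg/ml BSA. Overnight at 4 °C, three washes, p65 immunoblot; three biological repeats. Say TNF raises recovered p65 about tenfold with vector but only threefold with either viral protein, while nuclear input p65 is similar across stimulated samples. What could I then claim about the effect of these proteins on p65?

The informative comparison is between stimulated samples, where similar amounts of nuclear p65 yield about threefold different recovery. Provided unstimulated recovery is comparable and the blots are within their linear range, reduced p65 abundance or failed nuclear entry cannot readily explain that difference.

One concern is that p65 might stick to the beads or to DNA regardless of sequence. The TNF response alone does not exclude this, because TNF also increases the p65 available in the nucleus. However, 100 μg of salmon sperm DNA is probably a roughly hundredfold or greater mass excess over the probe, and 5 mg/ml BSA blocks protein-binding surfaces. NF-κB strongly prefers its cognate site, and three washes further favour that interaction. Residual sticking should also broadly follow input, which is matched, so it would tend to shrink the difference. To explain the result, background would have to supply most of the signal and be selectively suppressed by both viral proteins, which is unlikely. A mutant duplex or excess free κB competitor would document specificity.

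A second limit is that binding occurs overnight in an extract. Complexes can rearrange, and a short duplex lacks chromatin. Vector extracts undergo the same treatment, so the comparison stands, but it measures binding competence rather than promoter occupancy in living cells.

The supported claim is that NS1 and NS1-70 each reduce the TNF-induced κB DNA-binding activity of nuclear p65, by roughly 70% in this assay, without appreciably reducing its nuclear accumulation at 60 minutes. The region unique to full-length NS1 is not required. The result would not distinguish direct interaction with p65 from altered modification, dimer partners or an associated inhibitor. Co-immunoprecipitation would address association, and p65 chromatin immunoprecipitation would extend the finding to endogenous promoters.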